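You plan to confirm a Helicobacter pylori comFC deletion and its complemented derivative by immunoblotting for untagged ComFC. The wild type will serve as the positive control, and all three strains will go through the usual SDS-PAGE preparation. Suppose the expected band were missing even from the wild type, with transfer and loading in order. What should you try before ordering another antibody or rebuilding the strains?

Run fresh aliquots without boiling them. With at least one antibody, native H. pylori ComFC gives a specific band from unboiled extract and none from boiled extract. People often reserve unheated preparation for proteins with several transmembrane helices, and so overlook this globular protein of about 190 residues. The reason for the loss has not been established, but omitting the heat recovers the signal.

1. Make new extracts of the wild type, deletion and complemented strain. Keep them chilled and include protease inhibitors. Do not reuse samples that have already been heated.
2. Have the gel ready, then mix each extract with SDS sample buffer and divide it between two tubes. Boil only one tube of each pair.
3. Load equal amounts side by side without delay, as the unheated tubes may contain active proteases. Transfer and probe as usual.
4. Find the band that is present in the wild type and absent from the deletion. Expect it to be weak, and do not dismiss it for running at the wrong apparent size, which can happen without heating.
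5. Compare that band between treatments. If boiling diminishes or removes it, use unboiled samples from now on. If your antibody gives an equal or better band after boiling, you can retain the heat.
6. If both treatments are blank, draw no conclusion about expression. Add known quantities of folded, purified ComFC to unboiled extract and blot them to estimate the smallest detectable amount.

Once the wild-type band is visible, assess the complemented strain under the same conditions. If the unboiled lanes distinguish wild type from deletion, keep the antibody, and write the successful preparation into the strain-checking protocol.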